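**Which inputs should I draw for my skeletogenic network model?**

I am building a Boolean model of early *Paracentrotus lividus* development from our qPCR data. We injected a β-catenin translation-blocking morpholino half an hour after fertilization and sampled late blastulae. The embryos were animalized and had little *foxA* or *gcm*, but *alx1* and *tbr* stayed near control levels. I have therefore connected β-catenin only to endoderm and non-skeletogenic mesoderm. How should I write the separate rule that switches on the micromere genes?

**Best answer**

Keep β-catenin as a required input in that rule. Fertilization sets off a burst of its translation, and your morpholino could not remove the protein made before injection. In *P. lividus*, about 20 minutes of production activates skeletogenic genes to roughly control levels. Non-skeletogenic mesoderm is supplied by about 6 hours and endoderm by about 8, so your embryos could become animalized while the micromeres still received their input.

Test the connection before fitting anything:

1. Inject unfertilized eggs, then fertilize them.
2. Raise them alongside uninjected siblings and siblings injected at 30 minutes.
3. Measure your four genes at about 10 and 15 hours.

Expect *alx1* and *tbr* to be lost only after egg injection. In the model, give translation and existing protein separate nodes, and simulate your current dataset as a brief pulse of production. Setting β-catenin to zero from the start would force you to invent an independent activator.

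These windows rest on limited qPCR with light-released morpholino, so applying them to injection is an inference. They do not tell you how long the protein remains active.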